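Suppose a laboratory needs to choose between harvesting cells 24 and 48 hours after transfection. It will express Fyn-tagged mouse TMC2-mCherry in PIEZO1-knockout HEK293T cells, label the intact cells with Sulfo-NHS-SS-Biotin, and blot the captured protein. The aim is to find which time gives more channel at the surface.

Use biotinylation as planned. Weak labeling despite surface delivery is a problem for Fyn-tagged mouse TMC1 in these cells, but this construct is mouse TMC2, which labels well.

At each time, label chilled, intact cells beside a control lacking the Fyn tag. Quench, lyse, and capture equal amounts of lysate on streptavidin beads. Blot the eluates and inputs together, checking that a cytosolic protein stays out of the eluates. Choose the harvest time that gives the larger surface signal above the control.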